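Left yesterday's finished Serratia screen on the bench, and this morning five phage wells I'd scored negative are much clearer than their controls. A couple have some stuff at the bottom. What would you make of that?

My best bet is that the cells settled once the shaking stopped, especially in the wells with deposits, but all five deserve a retest. I would consider these causes in order.

1. The cells settled or clumped. Since the controls stayed cloudy, phage exposure may have promoted clumping or selected surface mutants that sink faster.

2. There was real, late lysis. A slow or inefficient phage may need a longer run or a higher dose. Some lyse only after the control reaches stationary phase, so a score that stops there misses them, though yours may not behave this way.

3. Cooling allowed infection. If you screened at 30 or 37 °C, this is plausible because Serratia changes its surface structures, including flagella, with temperature.

Photograph the plate and save 20 µL from the top of each well. Then pipette those wells and their controls up and down equally and reread the OD600. If the cloudiness returns to control levels, it was settling. If they stay clearer, lysis is likely and the deposit may be debris.

To confirm, spin the saved samples and spot tenfold dilutions on lawns of the same isolates, alongside the original lysates, at both room and screening temperatures. Individual plaques, or a titre well above what you added, show replication. If that is ambiguous, repeat those pairs in broth for 48 hours at MOIs of 0.1 and 10.

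Keep your original scores for now, with a note of the late clearing. If scoring stopped at the control's plateau and you have later readings, also compare areas under the curves from 0 to 24 hours for every pair, noting lysis time separately.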